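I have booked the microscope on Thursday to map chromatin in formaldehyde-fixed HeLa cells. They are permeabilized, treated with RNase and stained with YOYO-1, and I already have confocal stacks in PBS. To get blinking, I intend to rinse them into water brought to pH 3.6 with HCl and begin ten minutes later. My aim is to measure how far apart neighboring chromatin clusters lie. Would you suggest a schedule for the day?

Start five hours early and drop the HCl rinse. Despite fixation and the low salt, that rinse could shrink your nuclei by around 40% in volume, pulling clusters together and giving noisy, quickly bleaching images. In the morning, seal the coverslip in freshly mixed PBS containing 0.5 mg/ml glucose oxidase, 40 µg/ml catalase and 10% glucose. The enzyme generates acid slowly, which preserves spacing much better. Monitor a spare preparation, and record after three to five hours, as the pH approaches 3.7. Evidence across cell types is thin, so reimage the same nuclei and compare them with your PBS stacks.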